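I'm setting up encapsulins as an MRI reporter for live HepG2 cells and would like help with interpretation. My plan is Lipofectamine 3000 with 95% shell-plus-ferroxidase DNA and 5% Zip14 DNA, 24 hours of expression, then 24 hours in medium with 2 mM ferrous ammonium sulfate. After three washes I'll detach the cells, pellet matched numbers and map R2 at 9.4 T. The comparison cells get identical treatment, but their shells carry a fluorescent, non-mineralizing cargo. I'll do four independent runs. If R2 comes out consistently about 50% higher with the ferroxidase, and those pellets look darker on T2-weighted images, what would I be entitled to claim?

Zip14 increases ferrous iron uptake, and the ferroxidase oxidizes iron entering the encapsulin so that it accumulates as a mineral core. These cores create local magnetic field variations that dephase nearby water protons, raising R2 and darkening T2-weighted images.

With 2 mM iron, cells will also load their own ferritin, and some iron may remain on their surfaces after washing. Could that account for your difference? It would have to be consistently greater in the ferroxidase group, yet both groups receive the same Zip14, shells, iron exposure and washes. That background raises R2 in both. Matching cell numbers and pelleting identically likewise leaves little reason for a systematic packing difference, and a 50% increase across four independent runs is well beyond ordinary R2 fitting error.

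You would be entitled to claim that ferroxidase-loaded encapsulins act as a genetically encoded MRI reporter in HepG2 cell pellets, raising R2 by about 50% at 9.4 T over shells carrying non-mineralizing cargo, with Zip14 co-expression and iron supplementation. Iron mineralization in the shells is the expected explanation, and your control ties the added contrast to the ferroxidase cargo. The darker images are the visible expression of that same R2 increase. Report the paired R2 values for each run, with the mean difference and its confidence interval, and state the iron loading conditions and field strength alongside the result.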